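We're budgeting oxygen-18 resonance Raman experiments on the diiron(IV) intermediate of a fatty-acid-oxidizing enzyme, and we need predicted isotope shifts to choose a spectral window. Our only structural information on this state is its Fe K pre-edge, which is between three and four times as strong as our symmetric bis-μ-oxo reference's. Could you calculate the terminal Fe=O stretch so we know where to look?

First establish that there is a terminal oxo to find. An asymmetric closed core can reach the same intensity, about four times a symmetric core's calculated area, so area calculations cannot select your vibrational model.

Obtain the Fe–Fe distance from EXAFS and check iron equivalence by Mössbauer spectroscopy. For similar irons separated by 3.2 Å or more, I'll predict terminal stretches. For distinctly unequal irons near 2.8–3.0 Å, I'll predict bridge modes. Until then, budget for both windows. These benchmarks are only lightly tested, so I'll also recompute them for your active site.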